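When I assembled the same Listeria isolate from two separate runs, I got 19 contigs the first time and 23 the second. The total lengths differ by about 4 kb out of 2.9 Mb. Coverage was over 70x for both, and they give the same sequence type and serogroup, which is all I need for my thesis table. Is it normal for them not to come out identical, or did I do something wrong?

Yes, that's normal, and nothing here suggests you did anything wrong. A 4 kb difference is about 0.14% of the genome, 2.9 Mb is the expected size for Listeria monocytogenes, and both 19 and 23 contigs are good results for a short-read assembly.

Each run samples a different set of DNA fragments, with slightly different insert sizes and local coverage. The assembler therefore breaks the genome in slightly different places, especially around repeats such as the ribosomal RNA operons, and keeps or drops a few small contigs. That easily accounts for four contigs and a few kilobases, even at 70x. Your sequence type and serogroup come from a handful of genes that usually assemble cleanly, and getting the same calls twice is good confirmation.

To finish the table, I would do the following:

1. Pick one assembly by a rule you can apply to every isolate, such as fewest contigs or highest N50. The 19-contig version is a sensible choice, and there is no need to merge the reads or sequence again.
2. Use the same minimum contig length for all your isolates, commonly 200 or 500 bp, so that any assembly statistics you report are comparable.
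3. Record the run you used, the assembler version and settings, and the date you accessed the typing database, since these are tedious to reconstruct when writing up.

In your methods, you could simply say, "One isolate was sequenced in two separate runs, which gave the same sequence type and serogroup."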